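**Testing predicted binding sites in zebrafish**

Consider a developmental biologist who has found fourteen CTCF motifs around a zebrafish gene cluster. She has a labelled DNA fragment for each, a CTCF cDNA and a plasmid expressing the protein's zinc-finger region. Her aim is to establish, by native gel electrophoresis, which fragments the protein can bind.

Using the existing plasmid alone assumes that a DNA-binding domain recognises everything its parent protein does. For Drosophila CTCF that assumption is unsafe, as the eleven fingers can fail on genuine sites bound by the full-length protein. The evidence is qualitative and does not establish the same behaviour in vertebrates, so she should check it directly.

She should prepare both forms as GST fusions and confirm that they are intact. Bacteria can make active full-length fly CTCF, so size alone is no reason to avoid trying the fish protein. She then tests each fragment with equimolar amounts, using picomoles = nanograms ÷ mass in kDa. GST alone, a known site and an unrelated probe serve as controls.

Provided these behave properly, a fragment shifted solely by the full-length form counts as bound. Failure with the fingers leaves the question open. A negative verdict requires no shift over a range of full-length concentrations that shifts the known site. Occupancy in the embryo must be measured separately.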